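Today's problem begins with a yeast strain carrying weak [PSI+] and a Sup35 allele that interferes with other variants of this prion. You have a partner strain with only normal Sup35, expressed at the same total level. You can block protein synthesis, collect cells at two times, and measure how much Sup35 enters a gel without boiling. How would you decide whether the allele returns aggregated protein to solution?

Judge the mutant's after/before soluble ratio against the wild-type ratio, and then ask whether inhibiting Hsp104 brings back a decline. Think of a basin with the tap closed and the drain open. Blocking translation closes the tap, but aggregates keep draining monomer. In weak [PSI+], the level normally drops. If it stays put, something may be refilling the basin, and demanding a ratio above 1 would miss that.

At the bench, sample five or more growing cultures of each strain. Give half of each cycloheximide, and the other half cycloheximide with 3 mM guanidine hydrochloride to inhibit Hsp104. About 100 minutes later, sample again. Measure gel entry after 2% SDS at 53°C, and divide each final value by its starting value.

You need two statistically supported results: a higher ratio in mutant than wild type, and a lower mutant ratio with guanidine. The second shows that the drain still works, meaning the protein remains capturable. Guanidine-treated wild type reveals general drug effects. Remember that you have inferred release without measuring its rate.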